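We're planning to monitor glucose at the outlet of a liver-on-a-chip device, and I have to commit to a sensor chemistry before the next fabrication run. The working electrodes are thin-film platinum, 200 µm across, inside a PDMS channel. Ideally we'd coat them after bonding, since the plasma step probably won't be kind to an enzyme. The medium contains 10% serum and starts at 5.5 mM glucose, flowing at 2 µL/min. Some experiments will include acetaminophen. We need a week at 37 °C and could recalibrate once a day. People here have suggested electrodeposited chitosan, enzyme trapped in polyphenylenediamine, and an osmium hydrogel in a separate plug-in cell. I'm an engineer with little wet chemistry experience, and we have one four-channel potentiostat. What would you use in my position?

I'd use the osmium hydrogel in a separate plug-in cell. The enzyme avoids the plasma, and you can replace a failed sensor without losing the culture. It also depends less on oxygen, which your liver cells will deplete, and can run below the potential where acetaminophen oxidizes.

Choose a polymer that works at about 0 to +0.1 V versus Ag/AgCl, and buy coated electrodes if you can. Otherwise, start with roughly 55% polymer, 35% glucose oxidase and 10% PEG diglycidyl ether by dry weight, and cure for 48 hours. Add an outer diffusion-limiting membrane to extend the linear range and reduce fouling.

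Use two channels for glucose, one for an enzyme-free blank and one as a spare. Keep the cell and tubing under about 10 µL, a five-minute lag, with a bubble trap upstream. Add a valve so daily standards bypass the tissue, and calibrate in medium at 37 °C and 2 µL/min.

Before using cells, run it for a week with your highest acetaminophen dose. Save effluent for glucose assays, since small changes from 5.5 mM can be hidden by drift.

If the sensor must be on-chip, polyphenylenediamine can be deposited after bonding, but expect some acetaminophen leakage and oxygen dependence. Chitosan is gentle and easy to deposit, but offers little protection against interference.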